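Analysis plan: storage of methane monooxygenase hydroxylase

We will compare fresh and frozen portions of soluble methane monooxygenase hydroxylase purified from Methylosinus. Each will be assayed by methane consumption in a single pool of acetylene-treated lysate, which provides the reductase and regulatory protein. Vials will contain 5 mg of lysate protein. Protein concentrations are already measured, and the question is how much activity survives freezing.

We will titrate each sample around 0.1 mg per mg of lysate protein, using 0.125, 0.25, 0.5 and 1 mg. Excess hydroxylase may depress the total rate, probably by sequestering scarce partners, so even 1.25 mg could make active material appear dead. Because this guideline comes from sparse evidence on a related enzyme, our curves will determine the usable doses.

Samples will be compared by (rate − treated lysate rate) / mg hydroxylase, within the proportional range only. Any apparently inactive sample will first be retested at lower doses.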